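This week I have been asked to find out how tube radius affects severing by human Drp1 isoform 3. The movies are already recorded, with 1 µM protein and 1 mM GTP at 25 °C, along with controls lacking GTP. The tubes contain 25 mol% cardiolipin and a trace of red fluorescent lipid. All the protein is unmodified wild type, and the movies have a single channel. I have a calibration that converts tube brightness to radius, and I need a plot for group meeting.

Can I take the cutting at face value? It becomes misleading when fluorescent Drp1 is mixed with unlabeled protein and severing is treated as proof that the probe works. A cysteine dye or GFP can damage binding or lipid-stimulated GTPase activity, and the unlabeled molecules cover for it. Here the protein carries no label, and the signal comes from the membrane. There is no protein probe to validate, so I can score the movies in the usual way.

I'll estimate each tube's radius from its brightness before protein arrives, then mark it as cut if a lasting gap opens within a fixed observation window. For each radius bin, I'll divide the number of tubes cut by the number observed. Scoring the controls identically will show how much breakage happens without GTP, and I'll plot independent preparations separately to show their spread.

This much cardiolipin should support fission without adaptors. I expect cutting to decline above a radius of about 200 nm and stop above about 250 nm. Results aren't uniform across labs, so I'll check those limits against our own curve.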